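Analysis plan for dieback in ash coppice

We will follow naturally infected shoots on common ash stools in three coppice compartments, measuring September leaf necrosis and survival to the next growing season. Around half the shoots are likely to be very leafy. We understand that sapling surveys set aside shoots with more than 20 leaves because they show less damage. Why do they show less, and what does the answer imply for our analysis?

The cause is unknown. On naturally infected common ash saplings, these shoots, usually collar sprouts on badly affected trees, have less necrosis and much better survival to the next season. That rests on a small comparison in which shoots were not matched, so it might reflect tagging circumstances, such as replacing dead shoots in hot summers with little disease. The pattern is untested in coppice, and we will not presume that vigour is protective there.

We will score each stool's crown dieback independently of its tagged shoots, count leaves in September and label shoots with more than 20 as vigorous. Vigorous and ordinary shoots will be compared within compartment and year, on the same stool wherever possible. The mortality model will be fitted with and without the vigorous group.

A persistent gap will justify separate analyses, and only its clear absence will justify pooling alone. Because vigorous shoots make up so much of this coppice, our planned output is both fits, accompanied by each group's share, necrosis and mortality.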